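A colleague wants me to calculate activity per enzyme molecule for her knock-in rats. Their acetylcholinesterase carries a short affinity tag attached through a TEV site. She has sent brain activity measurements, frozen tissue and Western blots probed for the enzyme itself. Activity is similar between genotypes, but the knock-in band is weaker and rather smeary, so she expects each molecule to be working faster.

The smear appears only with the tagged enzyme, which makes me doubt my denominator. Even a tiny tag can make normal abundance read low, and dividing by that reading would inflate activity per molecule. I will treat native lysates of each genotype with TEV or buffer, verify that cleavage is complete, and probe all four conditions together for the retained enzyme. The wild-type lanes should agree. I will then divide her knock-in/wild-type activity ratio by the loading-normalized abundance ratio from the cleaved lanes. If both are near one, there is no evidence of a faster enzyme.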